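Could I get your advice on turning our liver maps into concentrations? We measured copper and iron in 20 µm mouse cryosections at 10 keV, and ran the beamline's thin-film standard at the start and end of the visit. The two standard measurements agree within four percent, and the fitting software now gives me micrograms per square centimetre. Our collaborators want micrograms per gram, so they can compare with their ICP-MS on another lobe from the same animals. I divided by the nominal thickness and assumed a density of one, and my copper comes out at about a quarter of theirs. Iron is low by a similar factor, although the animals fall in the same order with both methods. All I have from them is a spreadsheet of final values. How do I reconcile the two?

Most likely their values are per gram of dry tissue, while your calculation gives wet weight. Liver is about 70 percent water, so dry values run roughly 3.3 times higher, close to your gap for both metals.

Ask whether they weighed the lobe wet or dried. Normal mouse liver copper is around 4 to 6 µg/g wet or 13 to 20 dry, so their controls offer a clue.

- If dried, multiply their values by the measured dry-to-wet mass ratio, or an assumed 0.3. Section thickness and lobe differences could explain the remainder.
- If wet, fit your standard as an unknown and check it against its certificate, since repeatability only shows stability. Then check section thickness and exclude holes from your averages.

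If a gap persists, run ICP-MS on weighed tissue from your own block.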